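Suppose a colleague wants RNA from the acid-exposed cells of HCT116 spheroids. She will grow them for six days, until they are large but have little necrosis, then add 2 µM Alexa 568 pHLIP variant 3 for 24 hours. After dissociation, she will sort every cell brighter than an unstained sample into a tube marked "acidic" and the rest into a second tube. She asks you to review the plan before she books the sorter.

The dose and timing are workable, but her gate would mix rim cells into the acidic sample. These spheroids label moderately in the outer 50 µm, less at 50-100 µm, and much more brightly in the core. The rim signal is nonspecific, and an unstained sample cannot reveal that. She needs K-pHLIP, a non-inserting control that labels the rim about equally but leaves the core unlabeled.

Before sorting, she should section spheroids given each peptide and a fixable dead-cell stain. A viable core labeled only by pHLIP means she can proceed. Signal that follows dead cells calls for younger spheroids, and a core labeled by both peptides calls for an independent pH measurement. If the core is dim, she should vary spheroid size and incubation time.

For the sort, she should add 2 µM Alexa 594 K-pHLIP alongside the pHLIP for the full 24 hours, dissociate with Accutase, and compensate for spectral overlap. The pHLIP-negative cells will be her non-acid comparison. Only pHLIP-positive, K-pHLIP-negative cells belong in the tube marked "acidic."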